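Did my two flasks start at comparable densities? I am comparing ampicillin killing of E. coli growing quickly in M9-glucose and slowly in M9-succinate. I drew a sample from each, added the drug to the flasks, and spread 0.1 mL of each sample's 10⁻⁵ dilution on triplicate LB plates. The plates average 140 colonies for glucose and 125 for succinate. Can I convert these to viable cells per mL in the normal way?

Yes, the normal calculation applies. LB plates can mislead when cells from minimal medium have been exposed to a β-lactam, because wall-damaged survivors may die on rich agar, especially if they were growing fast. You drew these samples before adding ampicillin, so the cells on your plates never suffered that damage.

Divide the mean colony count by the volume plated and by the dilution. For glucose, 140/(0.1 × 10⁻⁵) gives 1.4 × 10⁸ colony-forming units per mL. For succinate, the same calculation gives 1.25 × 10⁸.

Both averages lie comfortably within the usual countable range of 30 to 300. With about 400 colonies in total for each flask, the relative counting error is around 1/√400, or 5%, and pipetting adds somewhat more. The densities differ by only about 12%, which is close enough to call them comparable for a killing experiment.

Record both values as your starting densities, keeping each flask's own figure. These samples need no further measurement.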